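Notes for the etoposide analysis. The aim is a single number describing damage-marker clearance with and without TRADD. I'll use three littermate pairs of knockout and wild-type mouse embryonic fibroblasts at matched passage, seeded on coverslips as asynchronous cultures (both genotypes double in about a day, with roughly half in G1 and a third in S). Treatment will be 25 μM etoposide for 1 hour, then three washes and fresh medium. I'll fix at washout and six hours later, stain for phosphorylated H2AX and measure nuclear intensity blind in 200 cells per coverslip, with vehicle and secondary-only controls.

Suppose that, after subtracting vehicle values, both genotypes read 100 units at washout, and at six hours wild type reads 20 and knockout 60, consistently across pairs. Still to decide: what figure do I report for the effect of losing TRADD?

Etoposide traps topoisomerase II on cleaved DNA, producing double-strand breaks around which H2AX becomes phosphorylated. After washout, new damage largely stops and the signal falls as breaks are repaired and the mark is removed. The fraction of the vehicle-subtracted starting signal lost by six hours therefore measures clearance.

Cell-cycle phase affects both etoposide damage and the choice of repair pathway, so I considered whether the gap could reflect different mixtures of cells. That would require the knockout cultures to have a substantially different phase distribution. They have about the same G1 and S fractions and doubling time as wild type, and they start with the same signal. A mismatch of a few percent in those fractions could shift the mean by only a few units, far short of 40, so the comparison stands.

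Wild type clears (100 − 20)/100, or 80%, of its signal, while the knockout clears (100 − 60)/100, or 40%. The ratio of knockout to wild-type clearance is 40/80, or 0.5.

I will report that losing TRADD reduces six-hour clearance of phosphorylated H2AX by 50%, giving the underlying values of 40% versus 80% so that the figure is unambiguous. I will calculate the ratio within each littermate pair and show its mean and spread, with the three pairs as the biological replicates.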